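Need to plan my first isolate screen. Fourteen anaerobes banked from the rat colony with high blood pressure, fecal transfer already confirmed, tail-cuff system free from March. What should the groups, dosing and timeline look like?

Choose recipients first, since rats that respond to feces may lack partners an isolate needs. I would try hypertensive-colony rats whose pressure an antibiotic has normalized, as partners may survive there. This is unproven for rat hypertension, so pilot it. If pressure won't stay down, use your transfer's recipients and pretreatment, and treat single-strain negatives as inconclusive.

Screen pools, since fourteen separate arms would overwhelm most tail-cuff schedules. Keep sex and diet as in your successful transfer.

Run untreated hypertensive rats given vehicle, plus six pretreated groups: vehicle, donor feces, all fourteen isolates, and three pools of four or five. Start from eight to ten rats per group, housed in pairs, and refine that using your transfer's effect size, allowing for cage effects.

- Before March, confirm isolate identities, establish viable counts and prepare qPCR assays.
- From March, pilot vancomycin, starting from the mouse dose of 0.25 g/L in drinking water for two weeks. Check by sequencing that it depletes your candidates while sparing others, and that pressure stays down for seven weeks afterward.
- In screen weeks one and two, train the rats to the cuff, record three baseline sessions and randomize cages by pressure.
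- In weeks three and four, give your pretreatment, allowing a 48-hour washout after antibiotics.
- In week five, gavage 10^8 to 10^9 CFU per strain in 1 mL of reduced buffer daily for eight days, then twice weekly. Grow strains separately and mix just before dosing.
- Through week eleven, or longer if your transfer needed it, measure pressure and collect feces weekly.

Measure blinded, at the same hour and tail temperature, and before any gavage. If you stagger cohorts, include every group in each.

Split any pool that raises pressure above pretreated vehicle controls into single strains. If only the full mix works, omit one pool at a time. If only feces work, check engraftment before culturing more isolates. Confirm hits by telemetry if possible.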